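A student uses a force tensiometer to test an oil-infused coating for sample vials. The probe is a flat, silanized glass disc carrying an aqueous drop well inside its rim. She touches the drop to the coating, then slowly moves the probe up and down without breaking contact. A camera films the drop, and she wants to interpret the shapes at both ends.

**Can she use the probe's dry angles, or call it lubricated?**
Neither is safe. Oil can climb the drop and partly wet the disc, leaving a ridge that pins.

**What would that look like?**
The coating end does nearly all the sliding. The probe end changes angle instead, covering roughly twice its dry range without plateaus.

**How should she check?**
She should plot each end's angle and radius against height, then compare sessile drop angle ranges on the disc before and after oil contact, since few materials have been tested.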